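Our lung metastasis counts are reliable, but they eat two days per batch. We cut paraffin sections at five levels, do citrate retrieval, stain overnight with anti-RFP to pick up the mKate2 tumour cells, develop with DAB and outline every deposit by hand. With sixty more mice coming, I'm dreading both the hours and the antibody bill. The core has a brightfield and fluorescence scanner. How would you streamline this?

I'd first test whether you can scan mKate2 directly, then automate the outlining. Its fluorescence may survive your paraffin processing well enough to skip staining altogether, though that needs checking on your blocks.

1. Take sections from three or four known positive lungs and a tumour-free control. Dewax, rehydrate, skip retrieval and mount in aqueous medium with DAPI.
2. Scan in DAPI and Texas Red, adding green to identify red cells and other autofluorescence.
3. Compare with adjacent DAB sections, paying particular attention to the smallest deposits. If they agree, drop the antibody and keep fixation and processing consistent.
4. Train a pixel classifier in QuPath, which is free, to report deposit count and tumour area as a fraction of lung area. Validate it against about ten hand-scored mice, then fix the settings, run in batches and review the overlays.

If the fluorescence is too weak, H&E is the cheapest substitute for sizeable deposits. Keep DAB if single cells or tiny clusters matter, and try a one-hour room-temperature primary with polymer detection, titrating to save antibody. QuPath works well on DAB too, so you can start on your existing slides today.

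Whichever you choose, keep all five levels for comparability, but mount several per slide to reduce handling and scanning time.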